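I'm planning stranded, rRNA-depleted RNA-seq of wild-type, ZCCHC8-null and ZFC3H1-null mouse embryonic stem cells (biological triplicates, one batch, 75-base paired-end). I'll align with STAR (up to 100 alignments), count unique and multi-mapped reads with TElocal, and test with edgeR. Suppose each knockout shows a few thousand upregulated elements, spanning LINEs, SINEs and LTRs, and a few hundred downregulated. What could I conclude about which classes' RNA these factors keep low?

Reads from near-identical repeats will sometimes be assigned to the wrong copy, and that error needn't cancel between genotypes, because TElocal's allocation depends on each sample's expression. One induced copy can make several relatives look induced. To change your conclusion, though, reads would have to move wholesale between LINEs, SINEs and LTRs, which share very little sequence. Misassignment stays mostly within families, so it blurs individual young loci while leaving the classes intact.

The knockouts also differ from wild type in overall RNA composition, which could upset normalisation. With genes included in the count table, however, TMM has a large, mostly stable reference. Any residual shift should be modest and would tend to understate the increases, so it is unlikely to create thousands of them.

The more relevant difference is that losing NEXT or PAXT stabilises promoter upstream transcripts, enhancer RNAs and prematurely terminated transcripts, many of which contain repeats. These probably contribute a substantial share of your hits. They are still repeat-containing RNAs that the factors keep low, but they don't show that an element's own promoter is active. Stranded coverage across the flanks will help you distinguish the two.

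You could conclude that both ZCCHC8 and ZFC3H1 are needed to keep RNA from subsets of all three classes low, with neither restricted to one class. Before claiming a preference, compare each class's upregulated fraction among its testable loci, since raw counts largely reflect copy number. Direct decay and autonomous transposon expression would need further evidence, but the class-level reading stands.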